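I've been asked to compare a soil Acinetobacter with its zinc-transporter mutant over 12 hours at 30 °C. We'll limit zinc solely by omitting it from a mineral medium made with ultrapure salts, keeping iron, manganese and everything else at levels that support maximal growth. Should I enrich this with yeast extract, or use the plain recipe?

A spare medium makes me wonder about a second shortage holding both strains back. Erwinia bacteria fail to repel fly larvae on plain agar, probably because they lack nutrients to make their cues. Likewise, calprotectin can hide a zinc-uptake defect by starving wildtype of manganese too. Findings are mixed, so with that protein I would check using 25 µM manganese and no added zinc.

But masking requires something to make manganese scarce. I have no calprotectin or stripping resin, and the recipe already supplies enough. Yeast extract would only bring zinc back in. I'll use the plain recipe and compare the strains with and without zinc, as usual.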